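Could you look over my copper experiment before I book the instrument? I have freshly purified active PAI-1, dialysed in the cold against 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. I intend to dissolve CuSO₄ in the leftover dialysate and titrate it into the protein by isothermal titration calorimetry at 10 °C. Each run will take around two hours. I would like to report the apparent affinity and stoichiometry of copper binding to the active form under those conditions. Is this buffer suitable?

Yes, keep it. This much ammonium sulfate causes trouble when the aim is to inactivate PAI-1 with copper at 37 °C, because it suppresses the activity loss. Such assays call for about 100 mM. You are measuring binding in the cold, and tight binding persists in high salt. Here the stabilisation helps, since you need to avoid conversion to the latent form during a long run.

My plan would be as follows.

1. Leave the protein cold in its present buffer, and check that it forms a complex with tPA before you start.
2. Prepare the titrant in dialysate as you intended. Match its pH to the protein solution, because copper can lower it.
3. Titrate at 10 °C, and run copper into buffer alone to account for dilution heats.
4. Fit the corrected heats for affinity and stoichiometry. Binding may be nanomolar, so check that the transition contains enough points to define the affinity.

Report the values with the buffer and temperature. They describe binding at an apparently protective site and should not be used to choose an inactivating dose.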